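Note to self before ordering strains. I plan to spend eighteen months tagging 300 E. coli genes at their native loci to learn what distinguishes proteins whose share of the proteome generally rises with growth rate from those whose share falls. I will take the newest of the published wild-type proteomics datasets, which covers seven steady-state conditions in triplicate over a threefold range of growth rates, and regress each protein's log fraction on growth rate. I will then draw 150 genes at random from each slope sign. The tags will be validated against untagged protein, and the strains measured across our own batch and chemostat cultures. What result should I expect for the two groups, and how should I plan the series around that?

What you will finally write down for each gene is a slope from your own cultures, filed under a sign from someone else's. For those to agree, the published sign has to be real, it has to reflect growth rate rather than the particular conditions used, and your tag has to report it faithfully.

The tag worries me least, since you are validating against untagged protein. Nor is it a flaw that one share can fall merely because others rise, since share is what you want to explain. Noise matters more, because random draws by sign will include nearly flat genes. Still, triplicates over a threefold range should establish the stronger slopes, so perhaps a significance cutoff would be enough.

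But could a slope be precise and still fail to transfer? Growth rate is always set through something else, and the protein responds to that too. From known E. coli physiology, many catabolic proteins rise when carbon limitation slows growth, yet fall when nitrogen limitation slows it. Ribosomal proteins fall with poorer nutrition but rise under translation inhibition. With only seven conditions, even one medium that induces a pathway can determine its sign. Triplicates repeat that accident faithfully, and being the newest dataset offers no protection. A cutoff therefore cannot tell you which proteins generally rise.

So I would expect your two groups, as drawn, to differ on average in the intended direction but overlap heavily, with many genes flat or reversed in your batch and chemostat cultures. Translation proteins should hold up best. I am fairly confident of substantial disagreement, though I cannot put a percentage on it. The risk is eighteen months spent explaining labels peculiar to one experiment.

Hold the order for a week and fit the same slopes in several independent wild-type datasets, covering batch and chemostat growth and different nutrient limitations. Draw your groups at random from genes with appreciable slopes of consistent sign across them, and accept fewer than 300 if that is all that qualify.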